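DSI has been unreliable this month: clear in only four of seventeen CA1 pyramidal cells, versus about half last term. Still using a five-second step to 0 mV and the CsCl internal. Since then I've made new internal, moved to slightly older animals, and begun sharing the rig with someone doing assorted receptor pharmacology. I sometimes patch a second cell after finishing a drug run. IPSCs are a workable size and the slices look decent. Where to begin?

Begin with drug carryover. Ask whether your rig mate uses AM251, rimonabant or WIN, because these cling to tubing and can block or occlude DSI long afterwards while leaving usable IPSCs. Replace the tubing and reservoirs, clean the chamber and harp with ethanol and then water, and use a fresh slice after every drug run. Check whether your four successes were first cells or preceded the other person's sessions.

The new internal is next. Too much calcium buffer weakens DSI, so check the EGTA against your old recipe, aiming for about 0.1 to 0.2 mM, with fresh ATP and GTP. Interleave cells using an old or borrowed batch. Keep access below about 20 megaohms and test within the first 10 to 15 minutes, averaging three trials two minutes apart.

You may also be recruiting fewer CB1-positive axons, so move the stimulator around the border of stratum pyramidale and radiatum. A slight age change is my last suspect, and four of seventeen could partly be bad luck.

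The quickest discriminator is a day on a clean rig with your current internal and animals. If DSI returns, contamination is likely. Otherwise, finish a negative cell with 2 to 5 µM WIN and clean up afterwards. Strong suppression points to postsynaptic calcium or endocannabinoid production, while little effect suggests the wrong afferents. In that case, try spontaneous IPSCs in 3 to 5 µM carbachol, which favours DSI-sensitive inputs.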